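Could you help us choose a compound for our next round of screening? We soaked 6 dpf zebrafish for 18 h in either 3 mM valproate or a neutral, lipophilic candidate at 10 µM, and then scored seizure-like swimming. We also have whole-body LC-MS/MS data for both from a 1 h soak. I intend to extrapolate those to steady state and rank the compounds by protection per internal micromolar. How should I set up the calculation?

Measure the 18 h concentrations before ranking anything. Your extrapolation requires constant uptake and elimination rates, but these animals have active livers and kidneys, and levels can drop while the bath stays unchanged. Valproate may reach just a few percent of the bath at 1 h and lose about two thirds of that overnight. You would then underrate its protection per micromolar at least threefold. Your candidate may change much less, so the errors need not cancel.

1. Sample both compounds at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. Evidence for the decline is mixed, and this tests it in your fish.
2. Use pools of six or more on three days, with identical brief washes and a dip-and-wash control.
3. Calibrate in larval matrix for 3–300 µM internal valproate, and past bath concentration for the candidate.
4. Compare protection with concentrations from matching times.

Include drug-only swimming controls, since overnight valproate can reduce movement. Treat the ranking as provisional, because protection can persist as levels fall and brain exposure remains unknown.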